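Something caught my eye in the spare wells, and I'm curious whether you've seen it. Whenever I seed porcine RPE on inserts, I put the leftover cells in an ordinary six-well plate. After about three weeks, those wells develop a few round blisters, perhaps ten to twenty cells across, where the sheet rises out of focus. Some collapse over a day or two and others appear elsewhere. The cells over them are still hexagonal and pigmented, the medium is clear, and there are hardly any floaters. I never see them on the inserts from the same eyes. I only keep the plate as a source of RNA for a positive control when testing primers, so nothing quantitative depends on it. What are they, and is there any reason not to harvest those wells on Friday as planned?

Those are domes, a familiar sign of healthy, well-differentiated RPE, and there's no reason not to harvest on Friday.

RPE pumps ions and water from its apical to its basal side, just as it does to keep the subretinal space clear in the eye. On solid plastic, the fluid has nowhere to go, and once the tight junctions have sealed, it lifts a patch of the sheet. A dome collapses when the junctions briefly leak, and another rises wherever attachment is weakest. On inserts, the same fluid simply drains through the pores, which is why you never see them there.

These wells should make a good positive control, since cells mature enough to form domes generally express the usual RPE markers. Rinse gently with PBS, because the raised patches tear easily, and lyse directly in the well, using about 1 mL of TRIzol or 350 to 600 µL of column lysis buffer.

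The one nuisance with pigmented RPE is melanin, which can carry over into the RNA and inhibit reverse transcription and PCR. Spin the lysate at about 12,000 g for five to ten minutes and leave the dark pellet behind. If the RNA still looks brown or amplifies late, try diluting the cDNA tenfold or passing the RNA through an inhibitor removal column before blaming the primers.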